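A worm geneticist would naturally assume that if embryos leave the fertilization pouch, the pouch is contracting properly. Yet a knockdown that looks healthy in crawling worms can retain embryos once they are immobilized, possibly because movement had been helping. Normal output does not prove that the usual machinery produced it.

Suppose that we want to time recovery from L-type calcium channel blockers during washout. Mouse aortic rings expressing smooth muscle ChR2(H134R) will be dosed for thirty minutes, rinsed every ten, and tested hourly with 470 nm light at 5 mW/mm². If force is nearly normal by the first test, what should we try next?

This protocol treats output as proof that one pathway is working, although a backup could generate it with that pathway still disabled. Blocked channels correspond to the weak pouch, and calcium entering through ChR2 probably does what crawling may do. We would report recovery while the drug was still bound, and earlier sampling would not help.

Intense light contracts aorta almost fully through an L-type block, and also drives intracellular pH upward. Reset it first.

1. Record seven-minute plateaus from 0.01 to 7 mW/mm², measured at the tissue.
2. Repeat in 1 µM nifedipine, checking that it nearly eliminates KCl contraction.
3. Select an intensity with at least 95% block, no higher than 0.1 mW/mm² unless pH is verified stable.
4. Repeat the washout at that intensity on fresh rings, keeping one in nifedipine throughout.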